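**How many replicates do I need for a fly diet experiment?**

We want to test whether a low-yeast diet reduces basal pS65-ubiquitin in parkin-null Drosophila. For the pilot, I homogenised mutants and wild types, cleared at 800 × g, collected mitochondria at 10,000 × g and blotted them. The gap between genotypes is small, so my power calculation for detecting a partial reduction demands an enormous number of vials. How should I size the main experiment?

**Best answer:** Small gaps like yours arise when mitochondrial enrichment misses most of the mutant's pS65-Ub. It sits on swollen, damaged organelles that probably end up in fractions you discard, although their route is unconfirmed. Your calculation therefore probably uses far too small an effect.

Repeat the pilot by bead-beating whole, age-matched flies directly in cold RIPA with protease and phosphatase inhibitors, dissolving membranes before any spin. Clear, blot 30 µg, normalise to total protein and check specificity against Pink1 nulls. Calculate your replicates from that difference and variance.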